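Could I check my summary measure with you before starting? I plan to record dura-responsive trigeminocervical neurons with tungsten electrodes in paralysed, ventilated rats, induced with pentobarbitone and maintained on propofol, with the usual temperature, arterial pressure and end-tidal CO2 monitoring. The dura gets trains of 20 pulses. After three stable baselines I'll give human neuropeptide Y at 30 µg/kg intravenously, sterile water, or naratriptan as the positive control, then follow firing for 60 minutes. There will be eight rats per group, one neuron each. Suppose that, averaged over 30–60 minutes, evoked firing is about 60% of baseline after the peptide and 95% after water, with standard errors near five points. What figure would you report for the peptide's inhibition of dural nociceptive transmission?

I'd report about 37% inhibition relative to vehicle, with a rough 95% confidence interval of 25–50%. The water group tells us that firing would have settled at 95% of baseline anyway, so the peptide's effect is 1 − 60/95. Simply quoting the 40% fall would credit it with that little bit of drift. You could also give the absolute difference, which is 35 percentage points with a standard error of about seven. With one neuron per rat, your eight observations per group are independent.

I did wonder about blood pressure, since intravenous neuropeptide Y constricts vessels, and a pressure rise can alter firing or shift the cell relative to the electrode. But the pressor response to a bolus this size should peak within minutes and largely fade before your window opens. It would need to persist for most of the hour to explain this result, and you are recording pressure throughout. So I'd keep your measure and describe it as 37% inhibition of dural-evoked trigeminocervical firing at 30–60 minutes.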